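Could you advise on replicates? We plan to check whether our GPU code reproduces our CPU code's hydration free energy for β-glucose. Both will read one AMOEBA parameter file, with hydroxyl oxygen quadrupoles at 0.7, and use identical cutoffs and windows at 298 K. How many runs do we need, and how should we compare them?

You're carrying a fitted factor beyond the molecules it was made for, which often biases a prediction. That scaling suits small alcohols, and will leave glucose about 4 kcal/mol less negative than the usual, uncertain experimental value. If you wanted the true dilute hydration free energy, you'd keep full quadrupoles.

To spoil your test, though, the bias would have to differ between its two sides. Both codes read the same file, so if they work correctly they must converge on the same number, however far it lies from experiment.

Keep your parameters. Start with three independent runs per code, and judge the difference between means against the replicate spread, since bootstrap errors run too small.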